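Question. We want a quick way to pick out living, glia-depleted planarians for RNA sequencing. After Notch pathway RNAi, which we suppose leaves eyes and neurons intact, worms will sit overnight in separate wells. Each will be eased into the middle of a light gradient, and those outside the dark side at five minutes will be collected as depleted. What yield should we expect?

Model answer. The selection requires individuals to fail while living in comfort. If the missing function matters chiefly under strain, affected and unaffected individuals will pass together. Certain engineered mammary cells illustrate this: given constant growth supplements, they form colonies with or without the tumour suppressor p53. Three days without supplements separates the two kinds, possibly by supplying the stress that engages p53.

A peaceful night is the worms' version of rich medium. Glia may be needed mainly to clear what active neurons release, although that explanation is untested. Expect a poor yield, with most depleted animals discarded as unsuccessful knockdowns.

Rested worms lacking glia usually reach darkness in two to three minutes, just behind controls. Marked delay or failure emerges after prolonged stimulation, and a short buzz cannot be assumed to substitute. Record a baseline, shake the worms for 20 minutes at 50 to 100 rpm under a direct LED, and retest at once. Treat controls identically, including those for sequencing, and confirm that they still perform normally. Select worms whose performance drops, and stain a subset to check that the selection really enriches for glial loss.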